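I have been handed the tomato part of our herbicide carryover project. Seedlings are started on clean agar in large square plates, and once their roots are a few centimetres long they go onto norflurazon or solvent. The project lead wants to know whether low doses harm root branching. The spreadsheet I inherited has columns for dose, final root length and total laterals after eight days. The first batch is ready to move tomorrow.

Norflurazon inhibits phytoene desaturase, as fluridone does, and my roots will be partly formed before they meet it. In Arabidopsis, that kind of transfer raises lateral number on the older root, apparently through a passing auxin surge, and cuts it on later growth. If tomato does likewise, my totals could make a damaging dose look harmless. Scoring only fresh growth would miss the stimulation, and I might wrongly put any higher density down to stunting.

So tomorrow I will dot each plate at every root tip, then scan daily. The sheet needs a date, plus a lateral count and a length for each side of the dot. At every dose I will compare old root with solvent old root, and new with new. Extra laterals above the dot would be a true gain, since I have divided by nothing.

I cannot assume the pattern or its timing carries over to tomato. I will look first at days three and four, and let the daily series show whether and when the zones diverge.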